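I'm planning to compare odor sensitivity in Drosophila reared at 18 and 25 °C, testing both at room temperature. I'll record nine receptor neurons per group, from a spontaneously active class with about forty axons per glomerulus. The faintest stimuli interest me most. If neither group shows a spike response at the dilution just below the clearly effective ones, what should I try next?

You'd be looking for a tiny effect in isolated members of a population whose outputs merge. Effects smaller than each member's variability often become visible only when many are read simultaneously.

Nine neurons could therefore miss activity that forty carry together, and you might abandon a dilution that both groups detect.

Try imaging the terminals, which can respond measurably where electrodes find nothing, probably thanks to pooling, though the evidence is limited. Use six to eight flies per group, take the labeled glomerulus as one region, average repeats, and check against solvent and stronger doses.

Be careful with the comparison, however. Cooler rearing can increase terminal calcium without detectably changing firing, probably through more and larger synapses. Put each group's images beside its full spike dose-response curve. If they disagree, consider synapse number, presynaptic inhibition and calcium regulation before claiming a change in receptor sensitivity.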